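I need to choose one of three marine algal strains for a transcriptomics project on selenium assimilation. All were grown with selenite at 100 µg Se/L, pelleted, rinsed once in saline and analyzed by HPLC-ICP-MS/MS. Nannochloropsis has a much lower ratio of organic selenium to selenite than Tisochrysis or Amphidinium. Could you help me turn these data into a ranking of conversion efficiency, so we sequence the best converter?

Remeasure before ranking. One saline rinse can leave external selenite, so a strain with a more retentive surface may merely look like a poor converter.

Centrifuge fresh cultures at 5,700 × g for 20 minutes, avoiding filters. Wash three times in chilled 0.6 M NaCl, 2.4 mM NaHCO₃ and **25 mM sodium phosphate**, pH 7.5, free of calcium and magnesium. Each time, resuspend, spin at 3,800 × g for 10 minutes and discard the liquid. Work at 4 °C and freeze in liquid nitrogen immediately afterward. Phosphate strips additional selenite with little loss of organic species.

Few organisms have been validated, so try one to three washes with and without phosphate for every strain. In the extracts, selenite per cell, checked by standard addition, should bottom out while organic peaks persist. Add a wash if it doesn't, and alter salinity or spin force if organic peaks shrink.

Then rank by organic selenium divided by total extracted selenium, also considering organic selenium per cell. Treat the residual peak as putative, wash-resistant selenite.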